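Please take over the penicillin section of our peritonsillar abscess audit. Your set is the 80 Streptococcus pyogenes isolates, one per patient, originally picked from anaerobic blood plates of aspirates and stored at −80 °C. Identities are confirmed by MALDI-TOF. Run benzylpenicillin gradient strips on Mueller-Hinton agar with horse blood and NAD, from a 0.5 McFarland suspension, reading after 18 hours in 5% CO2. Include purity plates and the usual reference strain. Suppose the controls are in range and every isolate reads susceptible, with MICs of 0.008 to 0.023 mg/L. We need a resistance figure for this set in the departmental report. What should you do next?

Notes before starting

Eighty susceptible results are what I would expect from S. pyogenes, which has remained dependably susceptible to penicillin. MICs of 0.008 to 0.023 mg/L sit in its ordinary range. The only question is whether anything about these isolates or this method could have hidden resistance.

They were first picked from anaerobic plates and are being tested in CO2. That is fine, because the species grows well under both conditions, and primary culture without antibiotic gives no reason to lose resistant strains selectively. Storage at −80 °C is similarly harmless here. Reduced susceptibility would come from chromosomal changes in penicillin-binding proteins, which would survive freezing and a few subcultures.

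Could the strips be squeezing different isolates into the same reading? The values span several gradations and are measured on a scale with ample room above them, so a resistant isolate had every chance to show itself. Medium, inoculum and incubation are appropriate, and the reference strain is in range. A subtle binding-protein variant might read within the susceptible range, but it would still be classified as susceptible, so sequencing could not change the requested figure.

Abscesses also contain anaerobes that can make beta-lactamase, and penicillin can fail in undrained pus. Pure cultures will not capture either effect. Those matter when choosing treatment, but I have been asked for resistance among these streptococci, and the test measures that directly. Identities are confirmed, and one isolate per patient keeps the denominator honest.

I am confident in the result and will write it up now, with no further laboratory work. The entry will state that benzylpenicillin resistance was found in 0 of 80 S. pyogenes isolates from peritonsillar abscess aspirates, or 0%, with MICs of 0.008 to 0.023 mg/L by gradient strip and controls in range, under the laboratory's current breakpoints. The exact 95% confidence interval is 0 to 4.5%, with the upper limit reflecting only the size of the sample. That completes the penicillin section for the departmental report.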